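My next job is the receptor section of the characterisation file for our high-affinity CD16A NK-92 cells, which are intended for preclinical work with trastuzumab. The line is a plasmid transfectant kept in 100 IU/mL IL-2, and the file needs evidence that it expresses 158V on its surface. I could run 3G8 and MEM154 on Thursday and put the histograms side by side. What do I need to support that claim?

A true 158V NK-92 transfectant stains only weakly with MEM154, no more than roughly five or six times isotype, and is hard to tell from an F line. So a faint histogram on Thursday would give me no grounds to relabel or discard our cells. Showing that the vial works on fresh donor NK cells wouldn't validate it for this line, either.

I really have two claims to support. For the variant, I'll sequence the line's cDNA over residue 158, noting that it is 176 with the leader included. I'll run known V and F samples alongside, plus reactions without template and without reverse transcriptase. For surface expression, I'll use 3G8 against its isotype. It sees both variants, so I can't offer its brightness as proof of V.

Should I withdraw IL-2 overnight? That lifts both stains in most transfectant lines, but I can't assume that more signal would make typing work. I'll keep the usual medium and document surface 158V if the sequence reads V, its controls pass and 3G8 is positive.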